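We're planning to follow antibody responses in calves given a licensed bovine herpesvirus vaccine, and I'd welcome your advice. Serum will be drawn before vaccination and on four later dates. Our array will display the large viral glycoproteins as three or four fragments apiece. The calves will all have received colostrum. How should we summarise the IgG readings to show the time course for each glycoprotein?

What catches my eye is that you want one time course from several fragments, which needn't behave alike. If one is bright before vaccination and stays on top unchanged, scoring by the maximum will hide responses in the others. This pattern occurs with pneumococcal ZmpB in young children, although most pneumococcal antigens don't show it. Whether it occurs in cattle or after vaccination isn't established, so check your own curves.

For each glycoprotein, plot all its fragments' normalised log signals against time since vaccination. Do this even if the same fragment ranks first at every bleed, since that is entirely compatible with hidden change. Simply averaging won't settle matters: if one of three fragments rises, you will see only a third of its increase.

Then let the curves decide. Use either the maximum or the mean when they are parallel. If a single fragment responds, report it by name. If the strongest is steady while others change, publish its time course separately from theirs.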